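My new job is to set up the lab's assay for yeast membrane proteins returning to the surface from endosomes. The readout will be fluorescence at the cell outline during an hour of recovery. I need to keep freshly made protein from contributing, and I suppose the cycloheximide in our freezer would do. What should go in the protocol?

I should stop synthesis by shutting off the cargo's promoter and measure return without cycloheximide. It is tempting to assume recycling survives the drug, but for unexplained reasons, 0.1 mg/ml leaves no detectable return of plasmid-expressed Fur4-GFP in starved, refed *vps37Δ* cells. Normal clearance in the drug wouldn't prove trafficking normal either.

The effect isn't established for other cargoes, so I'll compare each one's recovery after shutoff with and without the drug, in a strain that recycles it. Cycloheximide enters the protocol only where both cultures show clear, equal return.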